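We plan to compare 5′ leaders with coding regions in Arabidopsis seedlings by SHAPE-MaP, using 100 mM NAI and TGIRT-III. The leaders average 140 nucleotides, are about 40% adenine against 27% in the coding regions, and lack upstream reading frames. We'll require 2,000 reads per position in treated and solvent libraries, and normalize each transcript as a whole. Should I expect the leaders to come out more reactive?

Thin coverage near transcript ends is the usual concern, but your read threshold deals with that. I would look instead at the fact that your two groups are built from different proportions of the same components. If a measurement registers one component poorly, the group containing more of it scores lower even when the two are otherwise alike.

Your leaders carry extra adenine, so weak detection of that base would drag their average down. They could appear no more open than coding regions, or even more folded, while really being looser.

Provisionally expect that downward pull. With NAI and TGIRT-III, adenine can have the smallest mutation increase of the four bases, despite its strong response in other SHAPE methods. The cause is unsettled and no general size is known, so I can't say whether your ranking will flip.

Before normalizing, calculate treated minus control rates, and divide adenine's mean increase by that of the other bases. Check that replicates agree, then see whether adenine also lags at accessible, unpaired positions in ribosomal RNA. Finally, compare leaders and coding regions in 50-nucleotide windows, with and without adenines. Call the leaders more structured only if the difference survives their removal.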